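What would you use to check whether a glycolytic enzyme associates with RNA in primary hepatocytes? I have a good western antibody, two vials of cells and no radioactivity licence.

I'd use mild formaldehyde crosslinking followed by orthogonal organic phase separation (OOPS) and a western. It needs few cells, no label and no IP-grade antibody, and it captures non-polyadenylated RNA too. Formaldehyde can recover much more protein than UV, which links only a small fraction of bound molecules.

Plate one vial on collagen and use the cells within about a day, before their metabolism drifts far. Allow roughly 2 to 3 million per condition. Rinse, fix in 0.1% formaldehyde in PBS for 10 minutes at room temperature, and quench with 125 mM glycine for 5 minutes, keeping an uncrosslinked control and inputs. Lyse in 1 mL TRIzol, add 200 µL chloroform, spin and keep the interphase, extracting three times in total. Precipitate, resuspend and heat it (95 °C, 20 minutes), then cool, digest half with RNase A/T1 and mock-treat the rest. Extract again and precipitate each organic phase with nine volumes of methanol.

A convincing band depends on both crosslinking and RNase. Probe for HuR or PTBP1 as a positive control and histone H3 and actin as negatives. Load most of the sample against about 1% of input, and treat a blank as inconclusive. Formaldehyde also captures indirect partners, so confirm direct binding with UV (254 nm, 400 mJ/cm², on ice, drained, lid off).

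Yield and specificity may differ in liver cells, so practise both crosslinkers on HepG2 and save the second vial for a repeat including UV. Silica column capture (2C) is a good alternative if hepatocyte glycogen or lipid makes the interphase messy. Oligo(dT) capture addresses mRNA specifically but needs more cells, while infrared CLIP gives stronger confirmation if your antibody immunoprecipitates.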